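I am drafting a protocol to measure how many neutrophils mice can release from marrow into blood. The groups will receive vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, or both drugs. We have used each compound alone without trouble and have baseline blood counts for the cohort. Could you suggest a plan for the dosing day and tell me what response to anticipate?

Leave 20 minutes between the drugs, giving AMD3100 first and CXCL1 second. Mice have tolerated that spacing, whereas these doses given at once can be rapidly fatal, even to wild types. Your single-drug experience cannot rule this out. The hazard is sparsely documented and findings vary among labs, so try the spaced schedule on a few mice under constant observation, with stopping criteria set beforehand. Match the timing with vehicle in the other groups. Anticipate a roughly additive rise of 10- to 14-fold, no more than about twice a single drug's effect.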